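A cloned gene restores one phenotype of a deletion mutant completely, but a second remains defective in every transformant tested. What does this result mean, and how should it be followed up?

The clone makes a functional product, but the second defect cannot yet be attributed to that gene. The likeliest explanation is a polar effect on a downstream gene, especially if a cassette was inserted into an operon. Next come a secondary mutation and unsuitable expression, since two phenotypes can require different amounts or timing of the same protein.

Check downstream transcription by RT-qPCR first. If it is altered, make an unmarked, in-frame deletion or supply the downstream genes too.

If it is normal, restore the wild-type allele at its native locus. A persisting defect indicates a mutation elsewhere, so sequence the mutant and parent and rebuild the deletion. Rescue points to dosage or a deleted overlapping element, so try a single copy of the whole region under its own promoter. With an inducible plasmid, also test several inducer doses, including none, since leaky expression may suffice and excess can sometimes mimic the deletion. Check for that by inducing the construct in the wild type.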